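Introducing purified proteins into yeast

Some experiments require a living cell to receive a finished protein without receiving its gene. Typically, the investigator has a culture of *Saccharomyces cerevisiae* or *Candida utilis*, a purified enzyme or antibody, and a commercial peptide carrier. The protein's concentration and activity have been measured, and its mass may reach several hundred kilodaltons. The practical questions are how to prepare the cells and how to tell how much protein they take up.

The customary first move is to digest the cell wall, on the assumption that large proteins cannot pass it. This underestimates intact yeast. The peptide reagent Xfect carries even β-galactosidase, a tetramer of roughly 465 kDa, into intact cells about as well as into spheroplasts, by a route that remains unknown. Digestion costs time and weakens cells for no established gain.

Effort is better spent on growth phase and, above all, suspension buffer. In *C. utilis*, expect early-log cells in MES to yield between double and triple the activity of the standard PBS procedure.

1. Grow cells in YPD and collect them below an OD600 of 1. Dilute and regrow denser cultures.
2. Wash the intact cells and suspend them at about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, with no added salt.
3. Allow protein and Xfect to associate for 30 minutes at room temperature. Begin with 4–5 µg of β-galactosidase or antibody. Titrate other proteins, which may need around 50 µg.
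4. Expose cells to the mixture for about 60 minutes at 20–37°C. Include a control without peptide.
5. Wash in PBS. If growth is required, rest the cells in YPD for 30 minutes at 30°C.
6. Remove surface cargo with 1% trypsin in PBS for five minutes at 37°C, then wash and lyse.
7. For β-galactosidase, add ONPG, calculate OD420/(minutes × assay volume in mL × OD600), and convert with a standard curve.
8. Dip a separate sample in 50 mM citrate, pH 4.0, return it immediately to PBS, and image with a permeant fluorogenic substrate, titrated to avoid saturation. The rim should dim while the interior stays bright.

The evidence is limited to one reagent and one strain per species, and small wall effects remain possible. With a new strain, try MES and PBS at early and mid-log phase, assaying free enzyme in both buffers. Finally, confirm function in the target compartment, since internal protein may remain in endosomes.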